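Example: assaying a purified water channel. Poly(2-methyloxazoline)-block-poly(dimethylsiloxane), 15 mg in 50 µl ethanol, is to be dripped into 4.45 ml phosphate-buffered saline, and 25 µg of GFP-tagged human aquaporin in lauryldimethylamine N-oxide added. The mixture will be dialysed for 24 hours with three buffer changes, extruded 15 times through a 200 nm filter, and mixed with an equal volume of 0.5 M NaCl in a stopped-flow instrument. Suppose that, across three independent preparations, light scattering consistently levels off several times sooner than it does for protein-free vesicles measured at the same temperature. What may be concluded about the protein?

The salt draws water out of the vesicles, and the scattering signal follows their shrinkage. An earlier plateau therefore means faster water loss relative to vesicle volume.

Small vesicles shrink faster than large ones, so could the added protein and detergent simply have changed their size? At a given permeability, the rate varies inversely with radius, so the protein-containing vesicles would have to be several times smaller than the controls. That is unlikely here. Polymer outweighs protein 600 to 1, the detergent is heavily diluted and readily removed by dialysis, and both samples pass 15 times through the same 200 nm filter. Any remaining size difference would matter for calculating an exact permeability coefficient, but should fall well short of explaining a several-fold acceleration in three independent preparations.

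The purified, GFP-tagged aquaporin is therefore functional. At least some of it has inserted into the polymer membrane and conducts water, making the vesicles roughly several times more water-permeable than those without protein.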